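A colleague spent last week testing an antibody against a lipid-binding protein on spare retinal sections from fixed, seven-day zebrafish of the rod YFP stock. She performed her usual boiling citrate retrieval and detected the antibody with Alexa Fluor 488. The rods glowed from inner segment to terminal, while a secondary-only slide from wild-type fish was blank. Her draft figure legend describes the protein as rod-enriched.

YFP can remain fluorescent after a citrate boil that abolishes GFP, and even after borohydride bleaching. It shares the 488 channel, so it could explain all of this glow, and her wild-type control could never show it. The legend is premature. She should switch to far-red detection and require that rod labelling vanish on a secondary-only slide from the YFP stock. Not every lab sees such survival, so she should also compare unstained sections before and after boiling, at unchanged exposure, with treated non-transgenic siblings as the baseline.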